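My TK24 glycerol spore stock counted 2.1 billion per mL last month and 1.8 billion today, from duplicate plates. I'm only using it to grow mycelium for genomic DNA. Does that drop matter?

No, that doesn't matter. A difference of about 14% is within normal dilution and plating scatter for duplicate plates, so the stock may not have declined at all, and either count is ample for growing mycelium.

Use your usual inoculum, or about 10 to 20 µL in 25 mL of TSB or YEME, and shake at 30 °C in a baffled or spring flask for roughly two days. Including 0.5% glycine makes the mycelium easier to lyse with lysozyme.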